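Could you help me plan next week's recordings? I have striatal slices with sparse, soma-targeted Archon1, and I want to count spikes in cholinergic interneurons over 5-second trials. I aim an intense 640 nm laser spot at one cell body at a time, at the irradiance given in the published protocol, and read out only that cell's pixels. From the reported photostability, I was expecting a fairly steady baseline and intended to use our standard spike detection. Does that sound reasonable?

Yes, keep that plan. Archon1's reported stability becomes misleading when a lamp or LED excites it weakly and the signal is averaged over tissue, where fading background may dominate. You are driving one soma with a strong red laser, which is the kind of measurement behind its reputation, so little loss over five seconds is a sensible expectation. Outline the cell, subtract nearby background and express the trace as ΔF/F. Then apply your standard high-pass filter, set a threshold from the noise, and count the crossings in each trial.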